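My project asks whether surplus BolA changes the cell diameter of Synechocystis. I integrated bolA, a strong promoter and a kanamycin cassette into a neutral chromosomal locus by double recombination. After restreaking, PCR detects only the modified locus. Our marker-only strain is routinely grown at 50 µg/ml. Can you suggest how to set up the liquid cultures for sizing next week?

Use your routine 50 µg/ml for both strains. BolA overexpression can demand roughly tenfold less antibiotic when the gene rides on a replicating plasmid, where strong selection is thought to raise copy number until the protein becomes lethal. Your PCR shows a fully segregated chromosomal insertion, so that concern does not apply and a downward titration is unnecessary. Grow replicate flasks side by side, confirm the surplus BolA on an immunoblot, and measure diameters at the same growth phase.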